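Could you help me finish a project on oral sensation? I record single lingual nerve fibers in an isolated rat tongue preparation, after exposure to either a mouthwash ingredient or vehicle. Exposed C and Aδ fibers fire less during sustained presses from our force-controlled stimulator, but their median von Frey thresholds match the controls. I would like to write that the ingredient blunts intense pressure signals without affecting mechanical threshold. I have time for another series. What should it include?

Writing that now could mislabel a threshold increase as a selective loss of gain. Each threshold was rounded up to an available filament, and neighbors commonly differ 1.5- to 2.5-fold. A fiber could need 50% more force and still answer to the same filament. Hand application adds noise, which also favors finding no difference.

The essential addition is a continuous threshold measurement.

1. Classify each fiber, measure its conduction delay, and position the feedback-controlled probe on its most sensitive spot.
2. Pilot a ramp from 0 to 100 mN over 10 seconds. Adjust the range for tongue, slowing the ramp if fibers fire almost at once. Then use one rate and one tip throughout.
3. Record the measured force at the first evoked spike. For a linear ramp from zero, this should approximate rate × (latency − conduction delay). Score fibers that never fire as above the maximum.
4. Measure firing separately with 10-second steps spanning about 2 to 150 mN.
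5. Decide beforehand what threshold change would matter. Report the exposed-to-vehicle ratio and confidence interval for each class, and write "preserved" only if the interval excludes that change.
6. Check the fraction responding to the weakest steps, which should drop if thresholds rose.
7. Replot firing against force minus each fiber's threshold. Curves that merge suggest that threshold explains the missing spikes. A persistent slope difference suggests reduced gain.

Keep your old thresholds separate, since contact area and loading rate differ. Slow ramps may also be unsuitable for rapidly adapting units, which depend on velocity. The case for ramps detecting more is still indirect, and you can test it by also applying filaments to the new fibers.

Until then, say that evoked firing fell, that filaments detected no threshold change, and that an effect on threshold remains unresolved.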